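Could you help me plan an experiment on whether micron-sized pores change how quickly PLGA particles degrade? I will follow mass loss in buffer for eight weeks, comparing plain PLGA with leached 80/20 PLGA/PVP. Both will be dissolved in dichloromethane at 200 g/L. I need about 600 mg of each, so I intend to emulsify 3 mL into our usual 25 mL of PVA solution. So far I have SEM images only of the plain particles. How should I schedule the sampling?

The usual approach is to pick the oil volume from the mass needed, but your 12% oil-to-water ratio would probably leave both groups nearly smooth. Micron pores need about 2–2.5% and largely vanish from 3%. Dropping below dichloromethane saturation, around 1–1.5%, also misses, giving submicron pores.

Use 0.5 mL per 25 mL bath and pool repeated batches for each group. That window is only lightly documented, so first image leached particles made at 1.5%, 2%, 2.5% and 3%. Schedule the sampling once SEM confirms that your groups really differ in porosity.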